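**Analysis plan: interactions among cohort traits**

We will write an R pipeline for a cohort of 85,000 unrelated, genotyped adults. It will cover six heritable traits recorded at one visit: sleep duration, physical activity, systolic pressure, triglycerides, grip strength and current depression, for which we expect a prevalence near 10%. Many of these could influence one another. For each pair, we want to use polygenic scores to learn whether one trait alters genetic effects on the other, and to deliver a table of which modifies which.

**Test term.** Every product will use the exposure's additive polygenic score. Measured exposure E is unsuitable here. If outcome Y modifies genetic effects on E, then E contains g×Y, with g a genetic value. The interaction score captures g, so its product with E contains approximately g²×Y and covaries with the outcome. When that reverse interaction explains about a tenth of E's variance, the test consistently flags the wrong modifier.

**Discovery.** We will assign 80% of participants to discovery. For each ordered pair, we will run a variant-by-E interaction scan of Y and an additive scan of E.

**Scoring and fitting.** In the other 20%, we will compute Y's additive score (S_add), Y's interaction score (S_int) and E's additive score (S_E), then test the product in:

`lm(Y ~ S_add + E + S_int + S_int:S_E + age + sex + PCs, data = target)`

Here `PCs` stands for the ancestry components. Depression as an outcome will use `glm` with a binomial family.

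**Multiplicity.** Both scans and the regression will be repeated with roles exchanged. Fifteen pairs give 30 tests, so the threshold will be 0.05/30.

**Simulation.** Using the cohort's genotypes, we will generate each pair with no interaction and with a plausible one-way interaction in each direction. We will match heritabilities, correlation, skew or prevalence, and residual variance pattern, adding two-way interactions where credible. Both S_int×E and S_int×S_E will be run both ways to estimate false positives and power. Performance with skewed triglycerides or a weak sleep score cannot be assumed, and power for depression as an outcome will be low.

**Reporting.** Significance in just one direction will count as a lead, since the opposite test could have missed a real effect. The table will show a provisional arrow only for pairs whose simulations give about 5% false positives at nominal 0.05 and useful power both ways. All other pairs will be listed without a direction.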